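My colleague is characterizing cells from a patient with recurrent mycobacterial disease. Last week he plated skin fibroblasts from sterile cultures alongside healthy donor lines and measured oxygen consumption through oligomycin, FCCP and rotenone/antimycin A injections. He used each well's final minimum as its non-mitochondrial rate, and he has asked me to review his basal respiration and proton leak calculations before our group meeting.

His analysis is sound. Separate background wells without FCCP become necessary when macrophages laden with mycobacteria increase their oxygen use after FCCP and the inhibitors, causing too much to be subtracted. Despite the patient's history, this plate holds fibroblasts with no bacteria, so that concern does not apply. He should keep basal respiration as the last baseline value minus the well's own final minimum, and leak as the oligomycin minimum minus that same number. He can present the comparison as calculated.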